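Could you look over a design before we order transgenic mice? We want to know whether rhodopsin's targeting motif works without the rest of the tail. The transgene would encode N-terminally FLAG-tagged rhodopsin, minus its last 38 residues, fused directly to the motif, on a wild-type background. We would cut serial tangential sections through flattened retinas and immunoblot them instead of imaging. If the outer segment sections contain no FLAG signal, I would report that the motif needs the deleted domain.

Change the junction before you order. Your cut takes away the lysine immediately after the last membrane span. Without it, tailless rhodopsin stays in the endoplasmic reticulum (ER) of wild-type mouse rods even when the motif is attached. With lysine and motif together, some reaches the outer segment. Blotting will report the same misleading retention that a microscope would, because the problem lies in the protein.

Here is how I would proceed.

First, expand the design to four transgenes: the plain truncation, your direct motif fusion, a short native stub that includes the lysine, and the lysine followed by the motif. Leave FLAG at the N-terminus throughout.

Second, include tagged full-length rhodopsin, an untargeted membrane reporter and an ER-resident reference. Their profiles show what delivery, passive distribution and retention look like in your sections.

Third, blot every section for FLAG and for outer segment and ER markers, staying within the linear range. Sum the FLAG signal in the outer segment sections and divide by the sum across the whole photoreceptor layer. This gives a delivered fraction for each retina.

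Fourth, compare lysine plus motif with your direct fusion to see the lysine's effect, and with the stub to see the motif's. Expect only about a third of the rescued protein to arrive. Strong bands in the inner sections are therefore compatible with a working motif.

Fifth, cross the key lines and references onto a rhodopsin-knockout background. Expect lysine plus motif to remain mostly in the cell body there, and describe the rescue as occurring in the presence of endogenous rhodopsin.

If the lines have to be ordered in batches, start with lysine plus motif and the native stub, because that pair answers your question about the motif.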